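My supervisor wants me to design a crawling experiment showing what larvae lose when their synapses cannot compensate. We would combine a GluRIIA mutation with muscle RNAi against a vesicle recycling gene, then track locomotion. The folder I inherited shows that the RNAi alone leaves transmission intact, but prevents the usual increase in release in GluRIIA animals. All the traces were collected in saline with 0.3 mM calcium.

The whole design assumes that these animals lack potentiation while crawling. Their synapses presumably see about 1.5 mM calcium, five times what was in the dish, and a total block at 0.3 mM can disappear at that level. I could spend months tracking larvae that compensate perfectly well. An intact baseline and RNAi confined to muscle offer no protection against this.

So my first job is two-electrode voltage clamp at 1.5 mM, with the same magnesium, on control, GluRIIA, RNAi and combined animals. I'll divide mean evoked by mean miniature current, then ask whether GluRIIA raises that ratio in the RNAi background as it does in controls.

If it does, expression is the likely trouble, since induction had already had its chance in the living larva. I'll check by giving RNAi-only preparations philanthotoxin at 0.3 mM and recording straight after a change to 1.5 mM. Adding 0.5, 0.7 and 1.0 mM will locate the transition.

Some mutants do fail at both ends. I'll book the tracking rig only if ours is one of them.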